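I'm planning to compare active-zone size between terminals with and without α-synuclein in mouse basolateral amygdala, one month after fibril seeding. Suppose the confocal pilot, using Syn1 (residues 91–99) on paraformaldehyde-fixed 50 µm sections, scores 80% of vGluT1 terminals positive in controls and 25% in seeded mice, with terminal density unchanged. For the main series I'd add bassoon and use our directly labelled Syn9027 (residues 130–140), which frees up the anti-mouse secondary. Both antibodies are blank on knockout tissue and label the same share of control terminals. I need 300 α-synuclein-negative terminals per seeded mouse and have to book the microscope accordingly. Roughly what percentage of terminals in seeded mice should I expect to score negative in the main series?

The pilot leaves 75% of vGluT1 terminals negative in seeded mice, against 20% in controls. Carrying that over would mean scoring about 400 terminals per mouse to collect 300 negatives. But the antibody is changing, and the two have only been compared on tissue without aggregates.

If I ran the main series properly and found far fewer negatives, what would explain it? Terminal loss would not, since density is unchanged. Nonspecific labelling is unlikely given the blank knockouts. A dimmer direct conjugate would push the count the other way, and the matching control scores argue against that anyway. Bassoon should be harmless with well-separated channels.

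That leaves the epitopes. Residues 91–99 lie at the edge of the fibril core and can become inaccessible when the protein aggregates, especially in fixed sections without retrieval. Residues 130–140 sit on the flexible tail, which generally stays exposed. A terminal whose α-synuclein had aggregated in place could therefore look empty with Syn1 and positive with Syn9027. Neither validation would reveal this.

Is that likely enough to change the booking? Some terminals may really be emptied as protein is trapped in axonal and somatic inclusions, and tail truncation or nearby phosphorylation could weaken Syn9027 binding. However, presynaptic terminals hold the most concentrated substrate for seeding, and only some retained protein with intact tails is needed to score positive. I therefore expect a substantial part of the extra 55 percentage points to disappear, although the pilot cannot tell me how much.

My forecast is roughly 35–40% negative, or about 800 terminals per mouse. I would book enough time for 1,500, which covers a fall to the control rate, and first stain adjacent seeded pilot sections with the two antibodies so that any surplus time can be released. I am fairly confident that the figure will be below 75%, but much less sure of its exact value.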